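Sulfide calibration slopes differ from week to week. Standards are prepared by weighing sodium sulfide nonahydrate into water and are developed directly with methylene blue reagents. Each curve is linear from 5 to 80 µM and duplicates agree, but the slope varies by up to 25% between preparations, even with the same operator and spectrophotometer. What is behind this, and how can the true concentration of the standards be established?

The likeliest cause is that the weighed mass doesn't tell you how much sulfide you have. Sodium sulfide nonahydrate takes up water and oxidizes in storage, so each crystal differs. Every standard inherits the same proportional error, leaving the curve linear and duplicates tight.

Standardize each stock by iodometric titration. Rinse large, clear crystals briefly, blot dry, and dissolve about 0.48 g in 100 mL of deoxygenated 10 mM NaOH to give roughly 20 mM. Acidify 20.0 mL of 0.025 N iodine with 2 mL of 6 M HCl in a hood, then pipette 5.00 mL of stock beneath the surface. Titrate with standardized 0.025 M thiosulfate, adding starch when pale yellow, and run a blank. The sulfide concentration in mM is 2.5 times the difference between blank and sample titers in mL.

Iodine also reacts with sulfite and thiosulfate, so replace wet or yellow crystals. For a quick cross-check, dilute to about 100 µM in degassed buffer at pH 9 and read at 230 nm in quartz, using approximately 7,700 per molar per centimeter. A certified sulfide standard is a good alternative.

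The next suspect is loss from working standards through volatilization and oxidation. Compare dilutions developed immediately and after 30 minutes. If they fall, dispense them into 1% zinc acetate and mix before sampling. Always cap immediately after adding the acidic reagents.

If slopes still vary with titrated stocks, compare fresh diamine reagent with the old, and fix the development time and temperature.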